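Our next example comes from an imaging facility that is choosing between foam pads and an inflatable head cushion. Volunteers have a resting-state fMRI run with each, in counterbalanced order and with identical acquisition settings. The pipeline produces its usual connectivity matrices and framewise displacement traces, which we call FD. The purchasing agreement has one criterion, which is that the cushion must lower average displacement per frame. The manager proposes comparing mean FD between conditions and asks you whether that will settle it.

Subtract each volunteer's mean FD with foam from their mean FD with the cushion. Then average those differences and put a confidence interval around the result. The margin is the critical t value times their standard deviation, divided by the square root of the number of volunteers. If the differences are badly skewed, bootstrap the volunteers. An interval wholly below zero supports the cushion.

Now, some of you will want to do more, because you remember that a mean cannot distinguish a steady tremble from a few lurches. When does that hurt us? It hurts when we use similar means to argue that a connectivity difference cannot be due to movement. There, the mean is standing in for everything the head did. We would need several principal components covering the trace's shape, spectrum and autocorrelation, followed by a check for residual effects.

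But look at the agreement. Average displacement is itself the quantity being judged, and nobody is drawing a conclusion about connectivity. So tell the manager yes, run the paired comparison, and report the change in millimeters.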